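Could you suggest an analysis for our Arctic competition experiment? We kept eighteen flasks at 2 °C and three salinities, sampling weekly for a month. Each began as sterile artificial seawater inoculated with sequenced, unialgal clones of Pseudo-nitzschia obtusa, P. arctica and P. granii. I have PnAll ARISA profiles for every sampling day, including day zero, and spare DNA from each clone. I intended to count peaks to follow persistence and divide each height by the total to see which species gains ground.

Your intended calculation is right. The time to worry about PnAll totals is when the DNA comes from natural polar water or ice. There the primers also pick up Fragilariopsis oceanica at 190 bp, and perhaps other genera, which inflates the species count and the denominator. Your flasks started with sterile medium and three known unialgal clones, so those organisms have no source. You can proceed in the ordinary way.

1. Run the spare DNA from each clone on its own to establish its position on your instrument. After calibration, expect P. obtusa at 147 bp, P. arctica at 178 and P. granii at 180. Bin at 1 bp to keep the last two apart.

2. Choose one detection threshold above your baseline noise and apply it throughout. Rerun any saturated or very weak traces, and look over your blanks as usual.

3. Count the species peaks in each profile to follow persistence. Report a missing peak as "not detected", because a rare species may survive below the threshold.

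4. Calculate each species' share as its peak height divided by the sum of all peak heights in that profile.

5. Subtract each flask's day-zero share from its later shares and plot the trajectories. Use the measured starting values, since equal numbers of cells need not give equal signals.

6. Compare those changes among salinities, with the flask as the unit of replication. You can analyze the final change alone or use all weeks in a repeated-measures model. Bear in mind that the three shares sum to one, so a gain for one species forces a loss elsewhere.

In the paper, call these values proportions of amplified ITS1, because copy number and amplification efficiency can differ among species. If you want to make claims about cell proportions, run mixtures of counted cells to see how closely the two agree.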